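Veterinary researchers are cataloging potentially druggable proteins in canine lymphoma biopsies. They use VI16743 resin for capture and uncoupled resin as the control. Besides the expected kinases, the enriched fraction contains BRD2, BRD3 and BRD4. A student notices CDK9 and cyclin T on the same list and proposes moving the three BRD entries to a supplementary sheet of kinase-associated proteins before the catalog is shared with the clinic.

Question 1. Should the entries move?

No. Keep them as putative direct binders. Chemically varied kinase inhibitors, VI16743 included, enrich this trio, probably through bromodomain pockets, and an obvious acetyl-lysine mimic is unnecessary.

Question 2. Why is CDK9 an insufficient explanation?

This resin captures CDK9 anyway, and BRD2 and BRD3 lack the motif that BRD4 uses to recruit it.

Question 3. What would strengthen the assignment?

Enrichment alone leaves it unproven. Look for dose-dependent displacement by a BET bromodomain inhibitor, and for retention when a selective inhibitor strips off CDK9.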